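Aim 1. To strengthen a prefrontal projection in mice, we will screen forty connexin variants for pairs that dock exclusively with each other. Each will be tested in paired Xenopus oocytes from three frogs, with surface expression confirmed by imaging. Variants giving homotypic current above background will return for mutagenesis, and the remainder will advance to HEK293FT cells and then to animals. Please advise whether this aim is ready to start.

Review. The customary objection, that a variant may look selective merely because it never reaches the membrane, is met by your imaging.

My concern is that only candidates passing in a substitute host ever reach the relevant one. In any screen arranged this way, wrong acceptances get caught later, while wrong rejections never do. That matters whenever the property being screened can differ between hosts.

Connexin selectivity is such a property. An engineered variant can produce clear homotypic current in oocytes, yet show no detectable self-coupling in mammalian cells and alter mouse circuits only with its partner. The evidence is limited to one variant and the cause is unknown, so many of your oocyte positives may be real liabilities. As written, though, the aim would send usable proteins back for mutagenesis along with them.

Please revise before starting. Keep oocytes for gating and rectification, and move the selectivity decision to mammalian cells. Screen each variant against itself, its partner, Cx36 and Cx43 by fluorescent label exchange in HEK293FT cells, with about six replicates and known incompatible controls. Confirm promising pairs by dual patch clamp in cells lacking Cx43 and Cx45, starting with ten cell pairs per condition and comparing with untransfected knockouts. The criterion should read: "Pairs that couple heterotypically, with both homotypic conditions at background in mammalian cells, will advance regardless of oocyte results. Those with unwanted coupling in mammalian cells will be redesigned."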